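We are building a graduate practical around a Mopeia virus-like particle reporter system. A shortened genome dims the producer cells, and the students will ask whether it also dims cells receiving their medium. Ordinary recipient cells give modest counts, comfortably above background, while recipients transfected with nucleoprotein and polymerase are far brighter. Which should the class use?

Base the answer on the ordinary cells, after confirming that their counts fall when the medium is diluted. Added nucleoprotein and polymerase can conceal inhibition even when fewer reporter genomes arrive, probably because the genomes no longer compete for those proteins. This is known from Tacaribe virus and may differ for Mopeia, so split each harvest across both recipient types. For each type, divide counts with the shortened genome by counts without it. A value below one in ordinary cells but near one in transfected cells means the boost hides the effect.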